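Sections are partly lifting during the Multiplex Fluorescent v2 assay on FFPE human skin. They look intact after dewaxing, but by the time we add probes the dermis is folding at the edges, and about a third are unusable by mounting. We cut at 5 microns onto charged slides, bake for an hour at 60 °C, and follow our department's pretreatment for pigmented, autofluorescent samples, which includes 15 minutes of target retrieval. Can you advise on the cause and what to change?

Most likely the collagen-rich dermis is losing its grip during hot retrieval, possibly helped by a bleaching step in your department's pretreatment.

1. Improve adhesion first. Use fresh Superfrost Plus slides and an additive-free water bath, drain well and dry overnight before the usual bake. Add 30 minutes at 60 °C after the ethanol rinse that follows retrieval.
2. Check the protocol for alkaline peroxide or permanganate bleaching, which can both loosen sections and damage RNA. If present, omit it, keeping the kit's own 10 minute peroxide block. Manage autofluorescence with far-red dyes or a quencher after detection. If you still need an alkaline peroxide photobleach, do it between AMP3 and the first HRP reagent, when the probes have already bound, and check that adhesion and dot counts hold.
3. Soften the retrieval. Use a steamer at about 99 °C, because bubbling tears at the edges, and try 10 minutes. Wash gently afterward.
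4. If lifting starts only after protease, shorten that to 15 to 20 minutes.

To find the responsible step, take adjacent sections through the current protocol, one with extra drying and baking, and one that also omits any bleach, inspecting them after each treatment. Include PPIB and dapB, since gentler retrieval or digestion can cost signal.

If sections still lift, try Superfrost Plus Gold slides and 15 to 30 minutes in 10% neutral buffered formalin after dewaxing. Trimming unneeded subcutaneous fat from future specimens also helps.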